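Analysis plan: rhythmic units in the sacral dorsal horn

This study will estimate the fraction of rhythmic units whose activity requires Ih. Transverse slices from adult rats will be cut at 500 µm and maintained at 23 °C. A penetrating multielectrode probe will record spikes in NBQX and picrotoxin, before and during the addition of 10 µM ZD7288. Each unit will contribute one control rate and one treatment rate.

Each treatment rate arises under whatever Ih remains, and in such tissue nearly full block can require 70–90 minutes. Earlier sampling would undercount dependent units. We will therefore apply ZD7288 for 90 minutes, defining inhibition as firing during minutes 85–90 at 20% of control or less.

Because this duration has limited support, we will first measure Ih under voltage clamp at the same depth, temperature and flow. If fractional block, 1 − I(t)/I(baseline), plateaus near completion at a different time, we will move the window accordingly.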